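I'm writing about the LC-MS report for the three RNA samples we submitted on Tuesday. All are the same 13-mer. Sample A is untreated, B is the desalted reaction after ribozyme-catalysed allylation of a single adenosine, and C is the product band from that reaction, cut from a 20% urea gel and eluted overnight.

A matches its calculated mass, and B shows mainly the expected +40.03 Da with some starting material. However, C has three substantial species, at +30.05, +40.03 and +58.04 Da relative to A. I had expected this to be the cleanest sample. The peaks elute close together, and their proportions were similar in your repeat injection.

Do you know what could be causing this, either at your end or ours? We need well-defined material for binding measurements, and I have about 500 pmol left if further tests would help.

Most likely, the allylated adenine ring opened during gel purification. The +58.04 species fits product plus water, and +30.05 fits subsequent loss of CO (deformylation). Since B lacks these products and C reinjects consistently, our end is an unlikely source.

This behaviour suggests N3 alkylation, which lets water attack C2 to give a formamide and then a stable aminoimidazole. With allyl, conversion is only partial, so one band can yield all three forms. The masses can't establish the site, though, as N7 adducts can also ring-open. N1 adducts usually rearrange to N6 without changing mass.

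I wouldn't use C for binding measurements. Instead:

1. Incubate about 25 pmol of B overnight in your elution buffer, and another 25 pmol in warm running buffer for the length of a gel run. Send both with a frozen control, so we can see which step generates the peaks.
2. Purify a fresh reaction by ion-pair HPLC at pH 6 to 7 without heating, desalt promptly and store at −80 °C. If you need a gel, run it cold and elute for one to two hours at 4 °C in sodium acetate, pH 5.2. These conditions should slow ring opening but may not prevent it, so recheck the mass.
3. Reserve 100 pmol of C for nucleoside LC-MS/MS to confirm that the changes are on adenosine. We'd extract m/z 308.14, 326.15 and 298.15, since the aminoimidazole is easily missed at 260 nm.

Please also check the new material after a mock binding experiment, as it could ring-open in that buffer too. If so, try shorter, colder measurements at lower pH.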